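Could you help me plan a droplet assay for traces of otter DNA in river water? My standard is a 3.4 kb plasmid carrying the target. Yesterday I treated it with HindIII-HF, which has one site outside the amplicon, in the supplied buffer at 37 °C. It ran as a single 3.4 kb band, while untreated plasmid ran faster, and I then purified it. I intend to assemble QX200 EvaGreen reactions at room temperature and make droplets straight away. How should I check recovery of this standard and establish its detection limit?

Your room-temperature setup is fine for this standard. Temperature becomes a concern when an enzyme is expected to do its cutting in the supermix, where HindIII-HF may leave plasmid mostly supercoiled unless it is warmed. That can produce intermediate droplets and low counts. Your plasmid was cut beforehand, and the single 3.4 kb band confirms that it is linear, so proceed as planned.

1. Measure the purified stock fluorometrically. Calculate copies by dividing the mass in grams by 3,400 × 660 g/mol and multiplying by Avogadro's number.

2. Make a fresh dilution series extending down to a few copies per reaction. Use it within four days. Dilute plasmid can lose most of its measurable copies over several weeks in ordinary tubes, even when frozen, possibly by sticking to the plastic. That time limit rests on little evidence, so remeasure the stock and dilute again whenever you are unsure.

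3. Assemble the reactions on the bench, generate droplets, cycle and read them as usual. Include several replicates at each low concentration.

4. Divide each measured concentration by the expected concentration, allowing for dilution into the reaction. This gives your recovery.

5. Run about 60 blanks containing otter-free background DNA. Sort their results from lowest to highest and take the value at rank 0.95n + 0.5, where n is the number of blanks. This is the limit of blank. With 60 blanks, it lies halfway between the 57th and 58th values.

6. Pool the standard deviations of the low-concentration replicates. Multiply the pooled value by 1.65 and add the limit of blank to obtain the approximate detection limit for your standard.

7. Record the supermix lot, and repeat the blanks when it changes. Background may differ severalfold between lots, although how much of that comes from the lot itself is uncertain.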